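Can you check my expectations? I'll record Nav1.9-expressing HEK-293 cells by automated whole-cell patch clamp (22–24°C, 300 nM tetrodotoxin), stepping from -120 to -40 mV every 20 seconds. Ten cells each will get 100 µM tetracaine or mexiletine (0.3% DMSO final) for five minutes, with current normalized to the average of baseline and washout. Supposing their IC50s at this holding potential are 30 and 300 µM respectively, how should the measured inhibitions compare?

I start from one-to-one binding, where the fraction blocked is the concentration divided by the sum of the concentration and the IC50. That gives 100/130 for tetracaine and 100/400 for mexiletine. The IC50s already apply to this holding potential, and 20 seconds at -120 mV between steps should leave little accumulated use-dependent block.

The readout is inward current at -40 mV. Tetrodotoxin at 300 nM suppresses the cells' endogenous sensitive sodium channels while sparing Nav1.9, so after leak subtraction I'm comfortable about what is being measured. Could DMSO reduce that current by itself? At 0.3% I'd expect a few percent at most, shared by both groups. Even a 5% reduction would only move the apparent inhibitions to about 78% and 29%, so it doesn't threaten the comparison.

I also wonder about the reference current, because Nav1.9 can drift during whole-cell recording and drug washout may be incomplete. If neither drug did anything, averaging baseline and washout would largely cancel a steady drift, provided they bracket the drug reading fairly evenly, and I'd see inhibition near zero. Lingering tetracaine would lower the reference and understate its block, but not by much. If the current recovered to only 70% of baseline, the reference would be 85% and the measured inhibition about 73%. Even with no recovery, it would read about 62%, still far above mexiletine.

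So I expect tetracaine to inhibit the current by about 77% and mexiletine by about 25%, leaving normalized currents near 0.23 and 0.75. The tenfold difference in potency should appear as roughly a threefold difference in inhibition at 100 µM, which ten cells per drug should resolve readily.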